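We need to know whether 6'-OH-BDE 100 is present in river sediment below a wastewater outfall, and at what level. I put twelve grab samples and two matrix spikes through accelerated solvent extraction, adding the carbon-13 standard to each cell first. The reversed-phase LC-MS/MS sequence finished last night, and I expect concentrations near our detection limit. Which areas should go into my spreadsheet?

During extraction, some analyte and some label become an unidentified OH-pentaBDE, giving an extra peak just before the parent. Solvent standards understate this, and at your levels the remaining parent could be undetectable.

Enter four areas per injection. Find both peaks in that injection's carbon-13 trace, since sediment shifts retention, then take the coeluting native peaks that show the confirmation transition. Divide the native total by the labeled total, treating calibrants and blanks identically. Flag product-only detections, and include spike recoveries because results can still run low.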